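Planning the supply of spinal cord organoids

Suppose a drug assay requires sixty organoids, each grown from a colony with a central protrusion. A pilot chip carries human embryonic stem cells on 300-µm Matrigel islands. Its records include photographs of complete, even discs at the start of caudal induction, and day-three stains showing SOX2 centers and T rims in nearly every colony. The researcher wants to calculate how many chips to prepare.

The discs were already complete when induction began. Such colonies mostly form domes, which usually stain correctly, so a forecast based on markers would greatly overestimate the supply of protrusions.

Repeat the pilot, starting 10 µM SB431542 and 3 µM CHIR99021 while most islands are at least about half covered and none too crowded to show some bare matrix. After three days of daily changes, use confocal side views to count localized protrusions above a flat base. Divide sixty by that count per chip, round up, and add spare chips for losses during transfer and culture.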